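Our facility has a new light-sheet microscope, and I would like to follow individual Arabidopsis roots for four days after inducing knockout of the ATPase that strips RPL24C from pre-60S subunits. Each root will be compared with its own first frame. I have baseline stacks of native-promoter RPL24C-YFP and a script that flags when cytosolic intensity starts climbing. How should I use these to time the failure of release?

Your script may never trigger. Despite the yeast and human precedent, RPL24C-YFP begins bright in the Arabidopsis cytosol and fades there when release fails. A light sheet still sums free and bound molecules, hiding retention.

Film YFP-NOG1-1, a nucleolar factor whose release is thought to require RPL24C removal. Hold acquisition settings constant, subtract background from the cytosolic mean, and flag when the gain exceeds the variation in mock-induced roots filmed equally long. Treat that as the first detectable defect, and establish RPL24C retention separately through proteomics of cytosolic 60S fractions.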